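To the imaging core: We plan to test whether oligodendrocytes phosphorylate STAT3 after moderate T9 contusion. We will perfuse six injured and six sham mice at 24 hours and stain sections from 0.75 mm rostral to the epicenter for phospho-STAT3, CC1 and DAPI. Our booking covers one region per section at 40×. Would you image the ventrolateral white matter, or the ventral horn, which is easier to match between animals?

Thanks for the details. Your design lets a single antibody decide what each cell is, both before and after a severe insult. When cells change state, markers can turn up in populations that lacked them during validation, and those populations get counted under the wrong name. Immunologists meet this with a surface profile that mostly denotes conventional helper T cells in blood. In breast tumours it can pick out cells resembling regulatory T cells, possibly because they are converting.

For you, the unfamiliar setting is injured grey matter. By 24 hours after contusion, neurons at about your distance can become CC1-positive. Any phospho-STAT3 in them would look like induction in oligodendrocytes, even if oligodendrocytes did nothing. Your shams would give no warning, since CC1 behaves properly in their grey matter. How many neurons are affected is not known.

Please book the ventrolateral white matter, where CC1 remains usable after injury, and limit your conclusion to that compartment. If you later want the ventral horn, stain with NeuN to measure the neuronal share of CC1-positive cells, and require a SOX10-positive nucleus before scoring any cell as an oligodendrocyte. Until then, describe any signal there as belonging to unidentified cells that may be neurons.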